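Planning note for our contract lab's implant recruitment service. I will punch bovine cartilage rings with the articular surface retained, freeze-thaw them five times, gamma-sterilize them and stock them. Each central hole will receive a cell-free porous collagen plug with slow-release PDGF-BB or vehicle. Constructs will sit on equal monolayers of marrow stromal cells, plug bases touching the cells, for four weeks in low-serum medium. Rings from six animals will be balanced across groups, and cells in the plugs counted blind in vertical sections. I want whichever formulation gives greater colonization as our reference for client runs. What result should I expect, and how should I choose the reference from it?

We are counting cells present inside a plug after four weeks, so let's start with where they could come from. Living cartilage could supply chondrocytes or surface progenitors, but five freeze-thaw cycles and gamma sterilization rule that out, even with the articular surface retained. Dead nuclei may still stain, but they remain in the ring's lacunae, outside the area we count. The plugs start empty, so cells within them must derive from the stromal monolayer. Vertical sections let us distinguish those that entered from those merely attached underneath.

Next we ask how the count could rise. PDGF-BB attracts marrow stromal cells, and it also promotes their division and survival, especially in low serum. The plugs touch the monolayer, so there is no gap to cross, and we should expect some entry with vehicle and probably more cells, reaching deeper, with PDGF-BB. The size of the difference depends on dose and release, which we can't predict from this note.

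We could get that same increase if equal numbers entered and then multiplied faster, or if released factor expanded the monolayer below. That would undermine a claim about chemotaxis. Our stated criterion, though, is colonization, and entry, division and survival all legitimately contribute to it. Blocking proliferation would remove part of the performance we want to compare. Differences among rings are balanced across the six animals, the starting monolayers are equal, and blind counting deals with observer bias.

None of these risks threatens the choice, so we run the comparison as planned, comparing formulations within each animal's rings and treating sections as subsamples. We expect PDGF-BB to win, and if it gives consistently higher counts we adopt it, describing it to clients as a reference for colonization. If vehicle wins we take that instead, and if they are indistinguishable we have no grounds to prefer the PDGF-BB plug.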